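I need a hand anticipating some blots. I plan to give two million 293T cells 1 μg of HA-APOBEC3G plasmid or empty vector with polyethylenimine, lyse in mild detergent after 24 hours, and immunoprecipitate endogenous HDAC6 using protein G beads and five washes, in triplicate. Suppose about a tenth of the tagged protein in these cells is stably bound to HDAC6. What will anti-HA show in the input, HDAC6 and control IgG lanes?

I'll begin with how much tagged protein reaches each lane. A microgram of plasmid in two million 293T cells should give readily detectable HA-APOBEC3G by 24 hours, at about 47 kDa. If a tenth is bound to HDAC6 and I recover roughly 30–50% of those complexes, the precipitate holds 3–5% of the total tagged protein. That is comparable to a typical 5% input lane. Mild detergent and five washes should leave a stable complex largely intact.

I do wonder whether overexpression drives an association that wouldn't occur at natural levels. That could limit what I claim about cells making their own APOBEC3G, but the bound tenth is specified for these transfected cells, so it doesn't change what these blots will show.

Background is the other thing I'd weigh. APOBEC3G forms large RNA-containing complexes and can stick to beads, but several percent of it would have to survive five washes nonspecifically to rival the expected signal, and I'd anticipate much less. The antibody heavy chain also runs nearby, at about 50 kDa. It would appear in the empty-vector precipitates too, making it recognizable, and a directly conjugated anti-HA or a light-chain-specific secondary would largely keep it off the blot.

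So I expect a clear HA band at about 47 kDa in the transfected input, a clear band at the same position in the HDAC6 precipitate, and little or nothing in the control IgG lane. If the whole eluate is loaded beside 5% input, the HDAC6 lane should look similar or somewhat weaker, and at perfect recovery it would be about twice as strong. Empty-vector samples should show no specific HA band in any lane. That pattern would support association of HA-APOBEC3G with endogenous HDAC6 in these cells, whether direct or bridged by something else.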